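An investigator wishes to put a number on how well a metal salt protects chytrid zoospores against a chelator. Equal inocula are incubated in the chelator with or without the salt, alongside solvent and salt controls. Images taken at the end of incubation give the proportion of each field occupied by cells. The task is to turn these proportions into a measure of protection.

The chelator was still present when every image was taken. In uncrowded wells, area is approximately A = B + Ng, where B is the starting area, N the number of survivors and g their average area gain. During arrest, g is near zero, so A reveals nothing about N.

To expose N, let g rise by changing all wells identically to plain medium, keeping the spores, and imaging about four days later. Compute D = A(metal plus chelator) − A(chelator) at both times, which cancels B. If D becomes positive only afterwards, the metal preserved recoverability without supporting growth during exposure.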